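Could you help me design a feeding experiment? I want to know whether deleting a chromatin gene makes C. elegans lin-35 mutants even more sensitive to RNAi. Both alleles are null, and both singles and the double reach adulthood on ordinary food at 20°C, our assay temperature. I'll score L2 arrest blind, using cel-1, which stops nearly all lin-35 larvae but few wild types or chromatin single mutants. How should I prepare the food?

Many people would fear that the double will arrest without any RNAi, but yours grows to adulthood at the temperature you will use.

The harder matter is that your reference strain is at the top of the scale under a treatment that is intrinsically weak. You must reduce the dose to see anything above it. However, a response that depends on crossing a threshold can be complete with almost nothing in reserve, and then it falls abruptly as soon as the dose slips.

Your lin-35 larvae probably lose only just enough cel-1 activity to arrest. If you began with the customary twofold steps, you could pass from every lin-35 and double mutant larva arresting to hardly any doing so, and conclude wrongly that the deletion adds nothing.

Dilute gently, because making just a third of the food empty-vector bacteria can lower lin-35 arrest to around 5%. Grow RNAi and vector cultures, match their densities, and make 1 ml mixtures containing 1,000, 850, 750, 670 and 500 µl of RNAi culture, with vector as the remainder. Pilot these on lin-35, adding the double if you have spare plates. The 670 µl mixture is the first candidate, though support for that exact value is slight. Weaker mixtures are needed only if arrest is still high at 500 µl.

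Choose the mixture with the most RNAi culture that holds lin-35 to roughly 5–20% arrest. That may look too low, but it suits a test for an increase. Then put the double and both singles on plates seeded in one batch, alongside vector-only plates, since small differences in dose matter on so steep a curve.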